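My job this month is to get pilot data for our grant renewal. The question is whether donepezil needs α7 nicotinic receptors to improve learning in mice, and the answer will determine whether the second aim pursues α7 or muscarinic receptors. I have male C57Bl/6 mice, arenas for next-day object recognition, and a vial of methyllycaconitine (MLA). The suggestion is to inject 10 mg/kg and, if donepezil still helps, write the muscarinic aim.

Before I hang an aim on a surviving benefit, I need to know that α7 was blocked. MLA works well in a dish, yet this dose seems to occupy only about a sixth of the receptors in mouse brain. The evidence for that is thin, but if most receptors stay free, donepezil could keep helping whether it needs them or not. I could end up steering the grant away from the right receptor.

Labs don't all get the same results with MLA, so I have to check it here. That takes three groups: vehicle, a known selective α7 agonist, and the agonist plus MLA. I'll match the MLA dose, route, timing and task to the donepezil experiment. If the agonist keeps its edge over vehicle, a negative MLA result with donepezil tells me nothing.

Since I'm starting fresh, choosing the blocker by measured brain occupancy is a workable approach. NS-6740, which desensitizes α7 while barely opening the channel, occupies nearly all the brain receptors at 10 mg/kg subcutaneously. I would inject it 40 minutes before training and give the test drug 10 minutes after it. In our strain and sex, that schedule eliminates the 24-hour recognition benefit of BMS-933043 at 0.3 mg/kg subcutaneously. I can't assume it suits donepezil, so I'll run BMS-933043 alongside as my reference.

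That gives me vehicle, donepezil and BMS-933043, each with and without the blocker. I also want the blocker alone at a delay where untreated mice remember well. Otherwise, I could mistake general memory impairment for a specific reversal.

A controlled loss of donepezil's benefit, with either blocker, would support the α7 aim. A benefit that persists while the reference agonist's disappears would favor looking elsewhere. If both persist, I'll describe the pilot as inconclusive and leave α7 in the proposal.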